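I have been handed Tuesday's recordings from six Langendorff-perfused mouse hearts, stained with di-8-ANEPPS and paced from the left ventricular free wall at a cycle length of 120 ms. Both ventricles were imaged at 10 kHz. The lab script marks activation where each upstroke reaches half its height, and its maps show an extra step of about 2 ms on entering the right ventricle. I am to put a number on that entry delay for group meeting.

Before I measure the step, I need to see the upstrokes behind it. Half-height timing assumes one wavefront per trace. The right ventricular wall is thin, and its signal often rises quickly and then climbs slowly, probably because the septum underneath contributes light and activates later. That climb raises the total amplitude and makes the halfway crossing about 2 ms late. It could account for my whole step, and it could do so in all six hearts.

The dye and sampling rate are fast enough to resolve both phases, so I can proceed.

1. I will sort minimally filtered upstrokes into a uniform rise, a slow foot before a fast rise, or a fast rise before a slow phase. Then I will map the classes. If the last class covers the late region, I should suspect artifact.
2. I will retime every site in both ventricles at the peak of its Savitzky–Golay first derivative, using the shortest window that gives a stable peak. I must check that the peak sits on the initial fast phase.
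3. I will map half-height time minus derivative time, and recalculate regional delays and velocities. Whatever disappears depended on the timing criterion. Retiming only roughly halves the error, so a leftover millisecond may still be artifact.
4. To establish a real delay, I will need simultaneous unipolar electrograms, timed at their steepest downstroke. The optical error is the mean time of the surrounding optical sites minus the electrode time. I will summarize it by region and shape, since a whole-heart average would dilute it. Uniform upstrokes should come out near zero.

These error sizes rest on little evidence and may differ with our optics, so I will not subtract them as a correction. At group meeting I will show both timings, and if the upstrokes have two phases, I will not attribute a 1–2 ms lag to conduction.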